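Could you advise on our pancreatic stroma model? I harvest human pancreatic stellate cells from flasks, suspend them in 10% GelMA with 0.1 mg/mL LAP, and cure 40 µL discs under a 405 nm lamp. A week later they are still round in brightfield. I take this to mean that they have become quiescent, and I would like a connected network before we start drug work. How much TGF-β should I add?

Hold off on TGF-β and run a live/dead stain, because those round cells may be dying. LAP and light together can kill stellate cells even at mild doses, probably through the radicals that set the gel. Antioxidants in the mixture can hinder curing, so load the protection into the cells beforehand.

1. Make 1 M N-acetylcysteine (NAC), 163 mg/mL in water, adjusted to pH 7 with sodium hydroxide.
2. Immediately before harvest, give the cells 5 mM NAC in medium for two hours at 37 °C. This is the essential change.
3. Wash three times with PBS, detach, pellet, and resuspend at one million cells/mL in your GelMA and LAP, dissolved in complete medium.
4. Cure promptly, starting at 5.5 mW/cm² for 120 seconds, and culture in ordinary medium.

Cast discs without NAC alongside, and stain both sets on day 7. Expect better survival and interconnected, star-shaped cells, although some will still die. Support for this approach covers only a week in 10% gels, so recheck viability if your drug work runs longer.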